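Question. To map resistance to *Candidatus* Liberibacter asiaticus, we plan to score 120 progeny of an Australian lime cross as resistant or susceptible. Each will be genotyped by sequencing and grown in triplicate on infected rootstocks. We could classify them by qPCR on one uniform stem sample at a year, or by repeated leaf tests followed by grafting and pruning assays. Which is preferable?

Model answer. The first option treats a long-lived remnant as proof of an intact source. Signals that survive breakdown or transport make unlike states look alike. Injured mouse nerve endings, for example, can be scored as preserved because their fragments still stain.

Here the remnant is bacterial DNA, probably supplied by the rootstock and detectable after the cells die. Resistant progeny would be placed in the susceptible class, weakening real associations with genetic markers.

Choose the second option. A scion's stem can be positive even at its apex, occasionally at susceptible levels, although its leaves are negative and its budwood is not infectious. Test midribs and flush over two years. Graft two 3–5 cm apical pieces onto healthy sweet orange, and test those plants at 12 and 24 months. Last, prune to 5 cm above the union and test new leaves 30 days later. Include susceptible controls throughout, and score progeny susceptible only for reproducible leaf infection or transmission comparable to those controls.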